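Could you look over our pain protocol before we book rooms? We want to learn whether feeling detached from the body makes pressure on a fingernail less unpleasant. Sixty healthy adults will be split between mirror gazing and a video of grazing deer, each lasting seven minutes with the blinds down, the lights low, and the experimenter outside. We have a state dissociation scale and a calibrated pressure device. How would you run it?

I would change the deer video before anything else. Left alone to watch it in near darkness, people of average or high trait dissociation are likely to develop some of the very detachment you are studying. If detachment dulls pain, both arms would get relief, and you would underestimate the benefit.

Put a plain factual article on the screen instead, perhaps about architectural styles, and ask controls to keep reading until you return. Give them the same seven minutes, lighting, and solitude as the mirror group.

Take trait scores at a separate visit. On the test day, score depersonalization/derealization apart from absorption on arrival, after the seven minutes, and after the pressure test. Apply the pressure promptly, as detachment may last only ten minutes or so.

Before comparing pain, look at whether the readers themselves became more detached at low, middle, or high trait scores. Reading is promising but not well established, and it can leave people absorbed. If detachment also grew, matching pain ratings would leave your question open.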